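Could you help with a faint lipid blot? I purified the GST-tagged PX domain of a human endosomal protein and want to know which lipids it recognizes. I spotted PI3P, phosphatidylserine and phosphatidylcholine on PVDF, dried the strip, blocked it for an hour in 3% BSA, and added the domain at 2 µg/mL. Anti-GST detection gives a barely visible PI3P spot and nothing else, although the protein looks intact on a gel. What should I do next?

Most people would add more protein, but that risks background and false spots. Change the order first. Blocking beforehand can weaken or erase binding, possibly because BSA covers the small lipid head groups before your domain arrives.

Spot a new strip and dry it for 30–60 minutes. Make fresh 3% BSA in PBS with 0.1% Tween 20 (PBST), mix in the domain at 2 µg/mL, and put the dry strip straight in. Rock for 1.5 hours at room temperature. The domain can now compete for lipid while the excess BSA coats the membrane. Wash four times for 10 minutes in PBST. Apply anti-GST and then HRP-conjugated secondary, each for an hour in blocking buffer, washing likewise after each, and image below saturation.

Include solvent, a nonbinding lipid, GST alone and a known binding pair. Evidence for this order is limited, so run a pre-blocked twin with the same protein incubation time and exposure. If spots remain weak, raise the lipid concentration. Confirm any new interaction by liposome sedimentation.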